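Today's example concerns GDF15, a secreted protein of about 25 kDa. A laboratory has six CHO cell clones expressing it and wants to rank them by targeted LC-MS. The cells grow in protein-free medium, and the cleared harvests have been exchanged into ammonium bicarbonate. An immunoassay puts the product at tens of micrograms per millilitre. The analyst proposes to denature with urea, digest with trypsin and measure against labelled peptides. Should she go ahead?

Think about when a small target needs special handling. In serum, it is buried under albumin, and we can precipitate that albumin with 60% acetonitrile. There we dilute with pure water, since added salt sends small proteins into the pellet too, and we omit urea, which may keep albumin dissolved.

These cells, however, grow in protein-free medium. There is no load of serum albumin to remove, and the product is plentiful. Nothing is being separated by solubility, so buffer and urea have no separation to spoil. Her plan is right, and here is how she carries it out.

First, she measures total protein and takes aliquots of about 20 µg, recording how much original culture each represents. She brings each to 8 M urea in 50 mM ammonium bicarbonate, using freshly made solution.

Second, she reduces the disulfides with 10 mM dithiothreitol for an hour at room temperature. She avoids heating, because hot urea carbamylates proteins. She then alkylates with 25 mM iodoacetamide for 30 minutes in the dark and quenches the excess with more dithiothreitol.

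Third, she dilutes with bicarbonate until the urea is below 1 M, adds one part trypsin to fifty parts protein by mass, and leaves the digest overnight at 37 °C.

Fourth, she adds the labelled peptides, acidifies, desalts on C18 and injects, following at least two GDF15 peptides.

Finally, she reads the light-to-heavy ratios against a curve of intact GDF15 prepared in blank medium and taken through the same handling, including the buffer exchange. Replicate preparations tell her whether the differences between clones exceed the scatter of the assay. If she wants productivity per cell, she also accounts for viable cell numbers and culture time. Then she ranks her clones.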